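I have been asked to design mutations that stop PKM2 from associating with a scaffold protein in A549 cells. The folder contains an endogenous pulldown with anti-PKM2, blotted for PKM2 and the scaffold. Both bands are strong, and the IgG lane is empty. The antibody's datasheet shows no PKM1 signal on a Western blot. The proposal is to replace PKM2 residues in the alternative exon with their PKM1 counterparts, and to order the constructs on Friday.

These swaps only make sense if PKM1 fails to associate with the scaffold, and nothing in the folder shows that. The datasheet concerns denatured protein. In native lysate, the antibody could also capture PKM1 and its partners while IgG stayed clean. I could end up exchanging residues between two forms that both bind.

Before ordering, I will probe input, IgG and IP lanes for the scaffold, PKM2 and PKM1, using duplicate membranes for the isoforms. Even a blank PKM1 input needs this check, because beads concentrate what they catch.

The deciding step is an identical pulldown from PKM2-knockout lysate, since PKM1 in a wild-type IP could reflect mixed oligomers. If PKM1 and the scaffold stay in the input but leave the IP, recovery depends on PKM2. If both persist above IgG, the isoform is unresolved. I will compare inputs too, as knockout can raise PKM1 and exaggerate its capture.

Friday's order will be tagged wild-type PKM1 and PKM2, for separate pulldowns at comparable expression. I will design swaps once I know that the two differ.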